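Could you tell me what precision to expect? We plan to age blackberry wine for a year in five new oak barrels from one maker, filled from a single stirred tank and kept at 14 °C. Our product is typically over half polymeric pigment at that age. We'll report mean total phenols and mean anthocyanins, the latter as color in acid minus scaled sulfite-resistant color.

Uneven fruit ripeness is the usual concern, but your stirred tank gives every barrel the same starting wine. I'd look instead at the result that you obtain as a gap between two readings. A narrow gap inherits the variation of both readings, and that variation can be large beside the gap itself.

With so much of your pigment resisting sulfite, the anthocyanin gap will be narrow. This probably explains why year-old grape wine can show a coefficient of variation (CV) of 30–50% by this assay across one maker's new barrels, against about 3% for phenols. If blackberry behaves similarly, five barrels would give 95% intervals near ±4% for phenols and ±46% for anthocyanins, too wide to characterize the product. Reaching ±15% could take dozens of barrels.

For your fruit this is only a suspicion, so check it on individual barrels of an earlier batch at the same age. Split each sample between your assay and either HPLC or the pH-differential method. Both can give CVs within 3–10% in other grape wines, although nobody knows why they differ from bleaching. Make that comparison before buying barrels or giving up on anthocyanins. If one method shows 10% or less, adopt it, and your five barrels should deliver ±15% or better.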